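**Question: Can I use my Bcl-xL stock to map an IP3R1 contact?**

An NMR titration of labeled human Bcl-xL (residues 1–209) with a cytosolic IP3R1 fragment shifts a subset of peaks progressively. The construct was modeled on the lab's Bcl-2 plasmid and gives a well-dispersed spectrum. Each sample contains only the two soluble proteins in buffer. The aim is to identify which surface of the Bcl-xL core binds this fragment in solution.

Activity measured at a membrane can depend on Bcl-xL's C-terminal anchor, even where Bcl-2 manages without one. Channel recordings therefore call for full-length protein with a verified tail and demonstrated activity on liposomes.

Your samples contain no membrane, and your question concerns binding by the soluble core, so the truncation is suitable. Carry on with this stock. Calculate each residue's chemical shift change relative to free protein in matched buffer, map the largest changes onto the structure, and report any cluster as the likely binding surface for residues 1–209.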